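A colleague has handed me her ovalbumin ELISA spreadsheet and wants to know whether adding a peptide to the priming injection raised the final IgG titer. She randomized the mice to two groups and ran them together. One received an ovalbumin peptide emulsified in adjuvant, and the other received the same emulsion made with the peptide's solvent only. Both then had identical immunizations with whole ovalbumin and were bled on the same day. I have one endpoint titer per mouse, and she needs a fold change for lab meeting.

I first want to know what the comparison mice received. Priming results become ambiguous when the only reference is an unrelated peptide, because that peptide can depress the later antibody response and make an ineffective prime look useful. Separating those possibilities takes a group given adjuvant alone.

Her comparison mice are already that group. Their emulsion contained no peptide, so there is no control peptide to have pulled the baseline down. The ordinary two-group analysis answers her question.

I'll take log10 of each titer, plot the individual values, and subtract the mean of the adjuvant-only mice from the mean of the peptide-primed mice. Welch's t procedure will give me a 95% confidence interval. Raising 10 to the difference, and to each limit, gives the ratio of geometric mean titers and its interval.

If the whole interval lies above one, she can say that adding this peptide raised the titer. If it spans one, I'll tell her that no increase was established and show her how large an effect remains plausible.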